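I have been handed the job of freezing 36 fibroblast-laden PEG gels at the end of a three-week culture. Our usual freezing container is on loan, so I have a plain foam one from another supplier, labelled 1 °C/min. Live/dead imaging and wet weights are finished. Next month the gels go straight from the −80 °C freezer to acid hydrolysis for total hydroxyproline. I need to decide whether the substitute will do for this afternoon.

I should use the substitute and freeze them today. An unfamiliar container would worry me if the cells had to recover, because it might cool much faster than its label says and cause injury that only shows days after thawing. In that case I would record its cooling curve first. These gels are going into acid, though, and their hydroxyproline content does not depend on whether any cell survives. I will label the tubes, cap them tightly, freeze all the groups together and run the assay as planned.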